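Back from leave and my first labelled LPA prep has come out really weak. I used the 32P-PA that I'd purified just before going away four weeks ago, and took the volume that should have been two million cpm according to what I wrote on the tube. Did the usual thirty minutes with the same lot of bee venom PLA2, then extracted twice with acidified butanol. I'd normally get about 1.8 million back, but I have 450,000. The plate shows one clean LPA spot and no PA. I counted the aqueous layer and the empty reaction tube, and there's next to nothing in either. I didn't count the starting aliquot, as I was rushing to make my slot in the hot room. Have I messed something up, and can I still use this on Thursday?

You haven't messed anything up: this is radioactive decay. Phosphorus-32 has a half-life of 14.3 days, so after four weeks about 26% remains. Your nominal two million cpm was really about 510,000, and recovering 450,000 is a yield of roughly 88%, essentially your usual 90%. The clean spot and the lack of counts in the aqueous layer and tube all agree.

You can use it on Thursday, provided there are enough counts for the experiment:

- Allow for a further loss of about 5% a day. You'll have about 390,000 cpm three days after your count, or 320,000 after a week. Count a small aliquot on the day.
- Use the decay-corrected specific activity. Assuming your PA was made with unlabelled ATP or carrier, you have about the usual amount of LPA with a quarter of the radioactivity. Adding your normal cpm would therefore add about four times as much lipid, which matters for binding or kinetics.
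- If concentration matters, keep the usual amount of lipid and count about four times longer, checking that your weakest samples will still be well above background. If it's only a recovery tracer, just use more per sample.

Keep it at -20 °C and, if it will have sat for several days, run a quick plate beforehand to check for breakdown. If you're short of counts, digest more of any remaining PA or trim the number of conditions. You only need fresh label if the assay depends on the original specific activity. Writing the count date beside the cpm on this tube will make Thursday's correction easy.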